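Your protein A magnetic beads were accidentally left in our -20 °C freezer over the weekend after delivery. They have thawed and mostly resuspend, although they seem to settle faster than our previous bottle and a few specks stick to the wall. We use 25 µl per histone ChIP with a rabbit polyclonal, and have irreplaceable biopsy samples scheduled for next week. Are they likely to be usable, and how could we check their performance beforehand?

They may well still work, but I wouldn't risk irreplaceable biopsies on them. Freezing can aggregate magnetic beads, and the faster settling and specks suggest some clumping. Protein A usually tolerates a freeze, so the main risks are uneven dispensing, reduced binding and higher background. Order a replacement today and use these for routine work if they pass a test.

Rotate the bottle for 30 minutes at room temperature, then wash an aliquot in PBS with 0.02% Tween 20, pipetting thoroughly. Compare it with unfrozen beads under a microscope. Persistent clumps are reason enough to retire the bottle.

The deciding test is a side-by-side ChIP against your previous bottle or borrowed beads. Use one batch of expendable chromatin at biopsy-scale input, since abundant material can hide losses. Run triplicates with 25 µl of beads and your usual antibody, plus an IgG control for each bottle, then do qPCR at a positive and a negative locus. I'd accept recovery within about 20 to 30% of the control, with similar background and replicate scatter. Don't compensate for low recovery with extra beads, which can add background.

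If the replacement is delayed, borrow protein A or G beads, as both bind rabbit IgG well, or store the biopsies snap-frozen at -80 °C if your protocol allows. Use one tested lot for the whole series.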